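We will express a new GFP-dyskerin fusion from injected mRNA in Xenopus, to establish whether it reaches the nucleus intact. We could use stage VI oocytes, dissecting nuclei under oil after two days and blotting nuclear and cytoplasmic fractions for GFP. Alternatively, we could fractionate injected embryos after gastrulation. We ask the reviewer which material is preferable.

Review: The first option introduces a new subunit into cells whose assemblies are already made. Incumbents that seldom leave can keep such a subunit from its final site, and dyskerin may be an example. Its tagged form shows no detectable enrichment in oocyte nucleoli, even though Gar1 and Nhp2 do, probably because its sites are occupied. A study of nucleolar targeting would need embryos.

That effect misleads only when the measurement depends on joining the nucleolus. This proposal asks about reaching the nucleus, which tagged dyskerin does in oocytes, and a whole-nucleus blot counts the protein whether it is nucleolar or free.

I recommend the oocytes, whose nuclei are easily removed by hand. Inject about 1 ng, dissect as proposed, and look for a full-length band in the nuclear fraction.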